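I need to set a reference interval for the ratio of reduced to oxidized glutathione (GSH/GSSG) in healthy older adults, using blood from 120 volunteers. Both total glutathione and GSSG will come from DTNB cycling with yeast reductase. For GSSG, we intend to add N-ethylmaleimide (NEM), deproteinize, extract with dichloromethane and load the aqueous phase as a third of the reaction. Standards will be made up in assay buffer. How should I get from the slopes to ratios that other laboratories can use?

Secure the denominator first, by removing NEM with octanol. At your loading, expect dichloromethane to cost about half the cycling rate. GSSG could then read twofold low against buffer standards, roughly doubling every ratio. Chloroform is somewhat worse and ethyl acetate is worse still, whereas octanol leaves the rate nearly intact. That ranking comes from neutralized standards, so the exact loss in acidic blood extracts is uncertain, but the octanol procedure agrees with HPLC in human blood.

1. Dilute fresh blood tenfold in hypotonic buffer. Immediately treat the GSSG portion with about 2 mM NEM for two minutes, and keep an untreated portion for total glutathione, which needs no extraction.
2. Add 5 µL of 60% trichloroacetic acid (TCA) per 150 µL of treated lysate and centrifuge. Avoid perchloric, sulfosalicylic and metaphosphoric acids, which slow cycling much more, even after neutralization.
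3. Shake about 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds and discard the upper layer. Do this three times in all. No evaporation is needed.
4. Add the aqueous layer to 350 µL of 0.2 M phosphate buffer, pH 7.4, with 5 µL of 2 M Tris base, and assay it.
5. Read blank-subtracted slopes against GSSG standards taken through the same steps.
6. Correct for dilution. With total glutathione in GSH equivalents, calculate the ratio as (total − 2 × GSSG)/GSSG, and take its 2.5th and 97.5th percentiles.

Why does the solvent matter? The likely reason is that some dissolves in the aqueous layer and inhibits the reductase, although this has not been established. The solvents might instead leave behind different amounts of NEM or TCA, both of which slow cycling. The answer does not alter your procedure, since octanol works in either case. Matched standards alone should correct the bias, but they cannot restore lost signal, so build the interval on octanol extracts with matched standards.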